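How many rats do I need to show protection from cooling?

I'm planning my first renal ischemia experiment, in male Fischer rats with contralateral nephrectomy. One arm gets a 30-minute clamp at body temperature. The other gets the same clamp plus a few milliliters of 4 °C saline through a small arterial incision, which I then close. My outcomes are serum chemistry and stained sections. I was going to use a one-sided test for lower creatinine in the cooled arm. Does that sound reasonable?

Best answer: Plan for the difference to go the other way. Your warm arm should get off lightly, with creatinine and urea rising on day 1, dropping by day 3, and necrosis clearing around day 5. The saline arm may peak higher and still be impaired on day 5. Your one-sided test could not detect that.

Here is how I would set it up.

1. Make your protective flush a preservation solution, such as histidine-tryptophan-ketoglutarate (HTK), at 4 °C. What you infuse counts for more than how cold it is. Expect similar harm from saline at 4 and 15 °C, and less from HTK, with 4 °C its better temperature.
2. Use seven groups: sham, clamp only, incision and repair without a flush, and the four combinations of those fluids and temperatures. Give every ischemic group the same 30 minutes. The repair group shows what the extra surgery costs.
3. Pilot the saline and clamp-only arms to get the day 1 creatinine difference (d) and standard deviation (s). For 80% power at two-sided α = 0.05, n is about 16(s/d)² + 1 per group. If d were 1.5 times s, you would round up to nine, then add spares for losses.
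4. Draw blood for creatinine and urea before surgery and on days 1, 3 and 5. Budget animals for necrosis scoring on each of those postoperative days. Sections are most informative on days 3–5, as the unflushed kidneys heal.
5. If you add ezrin as a cytoskeletal readout, expect it to drop by roughly a third after saline. Reference it to the excised kidney, with protein disulfide isomerase as the loading control, because chilling may affect actin and tubulin.
6. Verify normal shams and day 3 recovery in clamp-only rats. If saline rats do badly, compare them with identically operated HTK rats before faulting your suturing.

Results across labs are mixed, so treat your pilot as a real test of this prediction. The support is limited to small groups of male rats, and it doesn't show that HTK beats no flush. Don't extend it to females or to longer ischemia, where warm injury becomes severe.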